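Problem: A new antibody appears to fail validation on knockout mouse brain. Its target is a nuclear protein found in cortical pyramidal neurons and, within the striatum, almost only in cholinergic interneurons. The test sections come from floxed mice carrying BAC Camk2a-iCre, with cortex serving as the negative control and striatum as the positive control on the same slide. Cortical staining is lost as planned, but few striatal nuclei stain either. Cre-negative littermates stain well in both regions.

Most people would first strengthen antigen retrieval, but the antigen is probably gone. Despite its reputation as a projection neuron driver, this line recombines in roughly 80% of striatal cholinergic interneurons. With efficient deletion, expect 80–90% fewer positive nuclei even if every cell survives.

Co-stain matched sections for choline acetyltransferase (ChAT), and count ChAT-positive cells and target-positive nuclei separately per square millimeter in both genotypes. Fewer positive nuclei with normal ChAT density indicates deletion in surviving interneurons. Use Cre-negative striatum as your positive control.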